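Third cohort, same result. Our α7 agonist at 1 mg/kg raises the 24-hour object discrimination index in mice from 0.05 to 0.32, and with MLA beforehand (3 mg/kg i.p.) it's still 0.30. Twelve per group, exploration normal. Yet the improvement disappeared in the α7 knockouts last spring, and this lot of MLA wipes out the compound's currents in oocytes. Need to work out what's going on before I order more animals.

My best bet is that MLA isn't blocking enough brain receptors. It enters the brain poorly, so 3 mg/kg may leave most of them free, and some agonists need only a few to improve memory. It also clears quickly, so the agonist could outlast it. Three failed blocks therefore don't exclude α7. The knockouts still point to it, and the oocytes only show that MLA works when it gets there.

Next likeliest is that MLA improves memory itself, as low exposures can, masking any block. An MLA-only group would reveal that. Less likely, the knockouts can't show improvement with any drug. I'll check last spring's data for intact short-delay recognition before leaning on them.

Results with systemic MLA vary between labs, so before ordering I'll measure brain occupancy by ex vivo radioligand binding in spare mice at training, one hour and three hours, about four per time. I'll also test NS-6740, a brain-penetrant silent agonist that desensitizes α7 with little channel opening, and confirm that it blocks our compound in oocytes.

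If MLA merely fades early, I'll add a second dose after training. If occupancy is low throughout, I'll switch to NS-6740 (10 mg/kg s.c., 10 minutes before the agonist), provided it nears saturation, with intracerebroventricular MLA as the fallback. The next cohort gets vehicle, agonist, blocker and the combination, plus PNU-282987 with and without blocker.

If our compound's effect survives verified blockade, I'll screen the compound and its metabolites for other targets, and use adult hippocampal α7 deletion as the independent test.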